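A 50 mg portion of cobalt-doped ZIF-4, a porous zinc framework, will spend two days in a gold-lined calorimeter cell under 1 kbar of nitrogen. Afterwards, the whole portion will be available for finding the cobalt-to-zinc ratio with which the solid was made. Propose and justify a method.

**Model answer.** Metal picked up from a steel vessel would be the obvious worry, but the gold lining prevents that contact.

The sample will, however, be steeped in a concentrated medium that can penetrate it, and such media can alter what they surround. In undoped ZIF-4, nitrogen lastingly shifts the transition and inactivates much of the mass, partly as a dense polymorph. Calorimetry on recovered powder therefore needs a new baseline and new phase fractions.

To mislead us, though, such changes must affect the quantity sought. Neither retained gas nor a rearranged lattice adds or removes metal atoms, and any gain in mass cancels from a ratio.

Digest the whole portion in nitric acid, measure both metals by plasma emission spectrometry against matched standards and a blank, and report their molar ratio.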